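Dear student,

Anyone culturing colon cells would assume that a membrane which supports a healthy sheet in air is good enough. Yet the sheet disintegrates when its upper side loses oxygen and meets bacteria. The need for a better support, a collagen film over larger pores, emerges only under that challenge.

Similarly, cells depleted of the export protein SEC23A seem almost unaffected while making little cargo, but ship it slowly when making a lot. A related protein probably copes until traffic gets heavy. In both cases, an easy life disguises a real requirement.

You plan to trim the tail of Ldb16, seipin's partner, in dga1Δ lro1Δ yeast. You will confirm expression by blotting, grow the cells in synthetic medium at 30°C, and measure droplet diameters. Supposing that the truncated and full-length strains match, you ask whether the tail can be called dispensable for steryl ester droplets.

That would be declaring a part unnecessary without having put it to work. The tail is your membrane support or SEC23A, and steryl ester is your cargo. At 30°C these cells form so few, small droplets that losing seipin altogether has little effect. A damaging truncation could easily escape you.

Rather than picking out heavily loaded cells, as one does for export, change the whole culture. Grow it at 37°C for 24 hours. Steryl ester content and droplet number rise, and seipin complex defects become pronounced, though extra lipid may not be the only reason. Include ldb16Δ, check viability, and compare distributions, since tiny and giant droplets can cancel in a mean. Call the tail dispensable in this assay only if the truncation still looks normal while ldb16Δ clearly does not.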